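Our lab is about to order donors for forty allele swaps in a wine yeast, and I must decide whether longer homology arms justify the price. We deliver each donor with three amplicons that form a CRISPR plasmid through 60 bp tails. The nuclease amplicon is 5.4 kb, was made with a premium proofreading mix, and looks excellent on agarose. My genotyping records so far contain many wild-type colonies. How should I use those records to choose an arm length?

Test the ends of your plasmid amplicons, and switch polymerase for any that fail, before paying for longer donors. Better arms cannot supply a missing nuclease. A 5.4 kb product can lose a whole tail and still look excellent, while yeast closes the marker and origin into a plasmid that supports growth. Your records cannot distinguish those colonies from failures of donor repair.

Begin by designing a primer of roughly 20 nucleotides against the outermost sequence at each end of each amplicon. Keep the original tailed oligos out of this test, as they would replace the very sequence you are looking for.

Purify and dilute the amplicons, then use each as a PCR template. Run a reaction without DNA and, where available, one with a correctly built plasmid. A band from the plasmid with none from the amplicon points to incomplete ends. No band from either means the test needs troubleshooting. A band from the amplicon tells you that some copies are complete, though not how many.

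For a failure, return to the original template and amplify with another enzyme. PrimeSTAR GXL is a sensible starting point. Repeat the end test on the new batch. Missing overlaps can cost more edits than a slightly higher error rate, so make this change before extending primers or dividing the cassette. Do sequence any plasmid you intend to use again.

Next, transform about 50 fmol of each passing amplicon with 500–1000 ng of donor, trying both arm lengths on a few alleles. Compare edited colonies as a share of all colonies tested. Some wild types will persist, so check every plasmid junction in them and remake any piece whose flanking junctions keep disappearing.

Buy longer arms if they still help. The basis for this advice is small and the cause of the end loss is unknown, so keep your current enzyme wherever its products pass.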